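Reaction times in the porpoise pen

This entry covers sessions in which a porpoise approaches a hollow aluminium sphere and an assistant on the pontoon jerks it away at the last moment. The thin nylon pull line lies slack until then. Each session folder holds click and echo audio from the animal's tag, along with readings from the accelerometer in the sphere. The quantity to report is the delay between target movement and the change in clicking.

1. Stack successive clicks' echo envelopes into an echogram of range against time, because this shows the motion available to the porpoise.
2. Measure latency from the apex of the V, where target range stops falling and starts rising. Acceleration can begin about 100 ms sooner, enough to double the latency, because line tightening and sphere rotation shake the sensor while scarcely affecting the echo.
3. Pick the apex in every trial, since no fixed offset is dependable.
4. Report pull strength from the accelerometer, because harder pulls tend to bring large responses sooner.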